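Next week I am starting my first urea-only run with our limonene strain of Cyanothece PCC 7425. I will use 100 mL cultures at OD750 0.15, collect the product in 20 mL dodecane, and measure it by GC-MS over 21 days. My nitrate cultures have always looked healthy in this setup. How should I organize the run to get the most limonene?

Most people would pour on the dodecane at inoculation so that nothing evaporates. On urea, that inhibits this strain while it is dilute, and the lost growth costs more limonene than you save. Your healthy nitrate flasks cannot vouch for a different medium.

Wash the cells twice in nitrate-free medium, start them on 1 mM urea, and hold back the dodecane until 72 hours. Then leave it on, feeding 1 mM urea roughly every fourth day.

That timing has not been optimized, so make this run a check as well. Set up three flasks each for day-zero addition, day-three addition and no solvent, and repeat the set with 2 mM nitrate replacing each 1 mM urea. Within each medium, divide growth under dodecane by growth without it. If the day-three ratio remains low, try a later addition or a heavier inoculum.

To pick the winner, multiply the final limonene concentration by the remaining dodecane volume, add what you withdrew earlier, and divide by 0.100 L. Expect no more than roughly half your nitrate titer.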